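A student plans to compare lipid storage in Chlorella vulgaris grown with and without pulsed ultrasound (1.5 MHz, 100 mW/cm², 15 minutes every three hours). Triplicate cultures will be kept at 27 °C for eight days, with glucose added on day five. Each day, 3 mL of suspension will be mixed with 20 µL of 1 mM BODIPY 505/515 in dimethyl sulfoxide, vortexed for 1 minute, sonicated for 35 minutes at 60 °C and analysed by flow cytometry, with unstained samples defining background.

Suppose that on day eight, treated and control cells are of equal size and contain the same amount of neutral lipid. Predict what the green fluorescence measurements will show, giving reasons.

Let's follow what each treatment does to these cells. Chlorella has a tough wall, so eight days of ultrasound might let more dye in and make equal lipid look unequal. For that to matter, entry must still be limiting when staining ends. Our DMSO is only about 0.7%, which does little, but both groups then get 35 minutes of sonication at 60 °C. That permeabilises membranes far more than the gentle culture pulses, and BODIPY is small and lipophilic. At about 7 µM, it should reach the droplets in both groups, leaving little room for a prior difference in permeability.

What else do heat and sonication do? They will probably kill the cells, alter chlorophyll fluorescence and perhaps merge droplets or break some cells. However, merging conserves lipid, the wall tends to retain droplets, and unstained samples processed identically account for autofluorescence. We would need substantially more lipid loss from one group, and such mild culture exposure gives us little reason to expect it.

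So, gating on intact single cells, we predict green fluorescence well above the unstained background, with largely overlapping distributions and a treated-to-control median ratio near one. Any difference in culture density should mainly change the event rate.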